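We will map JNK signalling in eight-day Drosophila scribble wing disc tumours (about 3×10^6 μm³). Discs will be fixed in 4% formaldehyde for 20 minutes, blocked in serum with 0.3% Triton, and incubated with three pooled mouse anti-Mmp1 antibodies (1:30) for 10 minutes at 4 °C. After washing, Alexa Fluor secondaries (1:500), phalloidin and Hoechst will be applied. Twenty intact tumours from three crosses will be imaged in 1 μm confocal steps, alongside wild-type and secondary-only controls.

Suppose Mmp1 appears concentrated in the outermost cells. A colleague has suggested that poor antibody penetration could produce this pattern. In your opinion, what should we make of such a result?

Let's draw the tumour and put a scale on it. A volume of 3×10^6 μm³ gives us a sphere of about 90 μm radius. Even if it is flattened, its middle lies tens of micrometres from the surface, behind tightly packed, crosslinked cells.

Now we give the antibody its 600 seconds at 4 °C. If we take a rough effective diffusion coefficient of 0.1 to 1 μm² per second in fixed, permeabilised tissue, it travels about 10 to 35 μm. Binding holds the front back further, because the first Mmp1 it meets captures it. Triton and a 1:30 dilution help, but whole discs normally get hours or a night in primary, and we have thicker tissue and only minutes. Once we wash, the supply is gone, so a long secondary incubation cannot rescue it. We would expect a bright shell even if Mmp1 were uniform.

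Do our controls help? Secondary-only samples tell us about background. Wild-type discs are thinner and have little Mmp1, so they don't test access to a tumour core. Hoechst and phalloidin are much smaller than antibodies and can get in where IgG cannot. They do help with a second concern, signal loss with imaging depth, although that would mainly dim the far side rather than produce a ring within one optical section.

So we should side with our colleague. The rim is most likely dominated by poor penetration, and we cannot read it as peripheral JNK activity, although a real gradient could lie underneath. We should repeat with primary overnight or for up to 48 hours at 4 °C, extend the secondary incubation, and include an antibody against a uniformly expressed protein. Staining cut sections or imaging a JNK reporter such as TRE-RFP would bypass the access problem. Only if the rim persists should we call it biology.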